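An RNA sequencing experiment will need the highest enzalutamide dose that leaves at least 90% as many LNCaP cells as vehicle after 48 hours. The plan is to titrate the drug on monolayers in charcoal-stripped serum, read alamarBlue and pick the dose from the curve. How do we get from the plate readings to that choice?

Background-subtracted fluorescence is cell number multiplied by signal per cell. Dividing by vehicle gives:

relative fluorescence = relative cell number × relative signal per cell.

Fluorescence therefore measures survival only if the last term equals one. In androgen-deprived LNCaP monolayers, enzalutamide raises fluorescence dose-dependently while DNA and ATP stay level or dip, so a dose could wrongly pass your cutoff.

Estimate cell number separately by lysing the wells, measuring DNA with PicoGreen and dividing by vehicle DNA. Sequence at the highest dose retaining at least 90%, once counts in parallel wells confirm it.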